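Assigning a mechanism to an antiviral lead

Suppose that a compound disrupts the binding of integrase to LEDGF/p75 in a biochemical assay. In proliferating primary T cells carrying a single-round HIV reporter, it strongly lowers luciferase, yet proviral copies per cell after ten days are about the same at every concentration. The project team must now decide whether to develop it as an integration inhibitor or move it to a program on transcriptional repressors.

The flat curve cannot settle this decision. Cells that express the reporter seem to be outgrown while silent proviruses remain, so controls can lose copies until a real integration block is concealed. Instead, measure copies per cell by Alu-LTR qPCR near day 3, and judge inhibition from the ratio of treated to vehicle values. Measure the same cultures again near day 7, and divide late by early copies. If this retention increases with concentration, the late curve understates inhibition. Support for the outgrowth explanation comes from few donors, so always make this check.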